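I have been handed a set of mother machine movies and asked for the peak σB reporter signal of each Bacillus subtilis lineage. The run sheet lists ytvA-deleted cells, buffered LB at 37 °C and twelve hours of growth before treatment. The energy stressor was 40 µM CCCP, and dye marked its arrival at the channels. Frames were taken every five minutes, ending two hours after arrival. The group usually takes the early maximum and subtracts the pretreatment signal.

Is two hours enough? It would not be with 60 µg/ml mycophenolic acid, which takes around 190 minutes to get halfway and must be scored hours later, on its sustained plateau. But these cells received CCCP, which blocks ATP production directly. At this dose I expect half-maximal signal in around 20 minutes, followed by a short-lived peak, so the recording covers the right period and the frames are close enough together. I will use the usual analysis, counting time from the dye's arrival, finding each lineage's early maximum and subtracting its baseline.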